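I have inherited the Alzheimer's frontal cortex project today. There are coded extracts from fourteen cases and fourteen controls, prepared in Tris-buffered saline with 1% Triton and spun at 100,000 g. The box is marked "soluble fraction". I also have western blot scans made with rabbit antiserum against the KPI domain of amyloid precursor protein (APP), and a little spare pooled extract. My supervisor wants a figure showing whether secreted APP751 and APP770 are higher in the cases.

I could sum everything from 100 to 130 kDa, but what would I be counting? Anti-KPI can pick up a band near 100 kDa that neither sAPPα nor sAPPβ antibodies see, perhaps immature APP or APLP2. The evidence is only one antiserum in a few extracts, so I need to look in ours.

I'll run the pool on a 7.5% gel, with anti-KPI and mouse cleavage-specific anti-sAPPα in separate channels and anti-sAPPβ alongside. I want the ladder position where KPI overlaps the upper sAPPα band, as the lower sAPPα band is just APP695. On the scans, my fixed box will cover only that upper KPI band, down to the trough beneath it. The 100 kDa signal gets its own "unidentified" column. I'll settle a rule for merged bands before breaking the code.

Then there is the Triton. Full-length APP will have stayed in the supernatant, whatever the box says, and can share the upper band. My axis must read "normalised APP-KPI immunoreactivity". To answer the secretion question, I'll need each cleavage-specific antibody's upper band measured across all donors.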